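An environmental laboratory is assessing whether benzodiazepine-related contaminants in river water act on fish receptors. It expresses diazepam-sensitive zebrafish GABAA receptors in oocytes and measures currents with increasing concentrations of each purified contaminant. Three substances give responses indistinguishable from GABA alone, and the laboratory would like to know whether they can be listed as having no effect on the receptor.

Retest all three across roughly 1–3000 nM with 3 µM flumazenil present, watching for currents below the GABA-plus-flumazenil baseline. The reason follows from what the electrode measures.

In a simple model, current equals G × p × q, where G is the GABA response, p is enhancement through the classical site, and q is the fraction surviving inhibition elsewhere. Ordinary normalization removes G and gives A = pq. An enhancement of one third combined with a loss of one quarter thus gives exactly 1, just as an inert substance would.

Blocking the classical site removes p. Dividing by the matching baseline also removes any effect of the blocker itself:

B = I(GABA + flumazenil + contaminant) / I(GABA + flumazenil) ≈ q

Measure B near GABA EC10, with drug pre-application and time-matched rundown correction, in four or more independent experiments. A concentration-dependent decline, with a plateau confidence interval excluding 1, supports opposing actions. Substances bearing a 4′ halogen deserve particular suspicion.

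The support for this model is narrow and may not extend to fish, so verify that flumazenil abolishes diazepam potentiation in these oocytes and judge each substance separately.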